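Ten minutes on Medicago roots is enough to destroy about half of a dose of the chitin fragment CO8. Root enzymes cut it into weaker pieces, making the plant seem less sensitive than it is. Inhibiting those enzymes strengthens the response by keeping more of the signal intact.

In drug studies, a delicate metabolite may be absent from extensively processed plasma yet detectable in a fresh portion. It probably converts into another metabolite during preparation, with no telltale loss of total radioactivity. Both measurements report what has survived, and are easily mistaken for what was there at first.

**Worked case**

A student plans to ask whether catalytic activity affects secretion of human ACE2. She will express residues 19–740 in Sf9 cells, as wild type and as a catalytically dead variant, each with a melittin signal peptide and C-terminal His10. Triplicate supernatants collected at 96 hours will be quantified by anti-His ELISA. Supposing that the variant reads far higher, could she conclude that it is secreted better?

The samples differ in their ability to react, and both stand for days before measurement. Where only one sample can consume the thing being measured, a gap opens even if production is identical. The tag here is the perishable CO8, the dead variant resembles the inhibited roots, and trimmed ACE2 is like the converted metabolite, still present in another form. Wild-type secretion will be underestimated, creating an apparent advantage for the variant.

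She could not draw that conclusion. The full ectodomain is a zinc carboxypeptidase that probably removes its own His tag during culture, while being secreted normally. She should blot the same supernatants with anti-ACE2 and anti-His, and judge secretion from the ACE2 signal. Equal ACE2 with unequal His would indicate tag loss. If she later needs purified protein without activity, the pocket-blocking T371W mutant keeps its tag and gives about 10 mg/L; wild type protected with EDTA gives 1 mg/L or less.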